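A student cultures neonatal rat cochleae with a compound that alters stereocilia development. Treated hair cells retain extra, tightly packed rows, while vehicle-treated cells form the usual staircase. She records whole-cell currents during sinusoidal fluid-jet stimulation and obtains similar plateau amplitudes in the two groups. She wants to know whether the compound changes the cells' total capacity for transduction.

These currents arise when moving fluid deflects stereocilia and tensions their tip links, so the recording counts only channels in rows that move enough.

**Question 1. Why would a stronger sinusoid not settle the matter?**

Packed rows may move poorly, producing a plateau with channels still unrecruited. Harder driving can separate the rows and abolish their response. Both errors could conceal an increase in treated cells.

**Question 2. What should she deliver instead?**

She should give two identical bursts at an amplitude that leaves the bundle intact, with a sustained step toward the tallest row between them. She can start the step near a quarter of the peak drive and raise it carefully until the second response stops increasing. Timing must match across groups, and sweeps after damage are discarded.

**Question 3. How does she interpret the outcome?**

She calculates R = I2/I1, the second burst's mean peak-to-peak current over the first's. An R above one suggests missed current, and the largest reproducible response is her best estimate of the maximum. The approach has only limited support, from mice, so she should verify that repetition alone gives no gain.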